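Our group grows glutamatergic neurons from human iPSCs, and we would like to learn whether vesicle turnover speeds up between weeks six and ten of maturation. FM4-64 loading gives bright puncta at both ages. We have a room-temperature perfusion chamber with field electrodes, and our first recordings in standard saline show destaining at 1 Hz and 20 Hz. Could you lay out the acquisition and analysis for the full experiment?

Your most important addition is a dye scavenger that stays present during stimulation. FM4-64 is slow to leave a fused vesicle's membrane, and perfusion clears only what reaches solution. The measured rate is roughly the true rate multiplied by the fraction of dye lost per fusion, so incomplete escape makes turnover look slow.

1. After loading, wash with a β-cyclodextrin scavenger, either Captisol or Advasep-7, starting at about 1 mM.
2. Keep it flowing, alongside glutamate receptor blockers, through the baseline and every train. Confining it to the wash only lowers background.
3. Image a few minutes at rest. Reject runs losing over about 1.5% per minute. Applying this limit to individual boutons would preferentially discard dim ones.
4. Deliver your test train and finish with 100 seconds at 20 Hz. Subtract the remaining fluorescence and normalize to baseline.
5. Obtain k by dividing each window's rate of loss by its starting fluorescence. Use about 20 seconds per window at 20 Hz and 90 seconds at 1 Hz. Fit a single exponential only when k holds constant.
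6. Validate clearance at both ages, since labs disagree and human neurons may behave differently. Compare FM4-64 without scavenger, FM4-64 with it, and FM2-10 with it. FM2-10 dissociates about thirty times faster, so any further acceleration means you should improve clearance first.
7. Measure the drop across a brief train, using the rests before and after it. Fractional loss per second of stimulation should approximately match the start of a long train.

For orientation, expect a time constant near 30 seconds at 20 Hz in room-temperature hippocampal cultures with scavenger. This mainly reflects reserve vesicle recruitment, because the readily releasable pool empties within seconds. At 1 Hz, k in such cultures falls about three- to fourfold over 25 minutes, so compare ages window by window. Leave your initial saline-only recordings out of that comparison.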